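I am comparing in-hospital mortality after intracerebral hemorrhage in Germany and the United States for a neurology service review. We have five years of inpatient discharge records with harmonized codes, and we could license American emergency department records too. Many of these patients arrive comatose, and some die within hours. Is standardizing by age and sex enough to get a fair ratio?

The patients who die within hours may appear in only one of your datasets. Germany normally bills them as inpatients, but an American who dies before admission may be billed as an outpatient. That flatters American mortality, and standardization cannot recover absent people.

License the emergency records and count deaths without admission with hemorrhage listed first, E. If N is American inpatient cases and D their hospital deaths within 30 days, calculate (D + E)/(N + E). Do not add patients released alive or transferred onward, the latter of whom should appear at the receiving hospital. Then standardize, and show the German-to-American ratio before and after the addition.

As a cross-check, return to the inpatient files and drop everyone admitted and discharged on one date, dead or alive, in both countries. Leave transfer rules unchanged.

Support for these corrections comes from heart attacks, so their effect in hemorrhage is uncertain. See whether they agree, and whether arrival-day shares of deaths converge once E is added. Severity, coding, length of stay and prehospital deaths could still explain any remaining difference.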